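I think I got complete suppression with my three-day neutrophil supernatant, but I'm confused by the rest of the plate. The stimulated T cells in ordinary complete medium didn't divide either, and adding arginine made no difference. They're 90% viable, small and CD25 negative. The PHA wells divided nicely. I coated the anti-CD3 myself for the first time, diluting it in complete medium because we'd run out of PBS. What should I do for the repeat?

Your anti-CD3 coating almost certainly failed, so repeat it in protein-free buffer. Serum proteins in complete medium vastly outnumber the antibody and occupy the plastic first. Small, viable, CD25-negative cells were never activated, while the PHA wells show that they can divide. Unfortunately, this plate tells you nothing about suppression or arginine rescue, because there was no response to suppress.

Dilute the anti-CD3, such as OKT3 or UCHT1 for human cells, to 5 micrograms per mL in sterile PBS. If you are still out, sterile 0.1 M bicarbonate coating buffer also works. Add 50 to 100 microlitres per well of a flat-bottomed 96-well plate and leave it overnight at 4 degrees or for two hours at 37. Wash twice with PBS or medium without letting the wells dry, then add 100,000 cells with soluble anti-CD28 at 1 to 2 micrograms per mL.

Before spending more supernatant, run a small test with 1, 5 and 10 micrograms per mL, alongside unstimulated and PHA wells. By 24 hours you should see CD69 and rising CD25, with enlarged cells by 48. If only PHA works again, check that the antibody is a stimulatory, azide-free preparation and that the plate is the type your lab normally coats. CD3/CD28 beads at one per cell are a good fallback.

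For the full repeat, choose the lowest coating concentration that gives robust division. Compare ordinary medium, supernatant at 25%, 50% and undiluted (fresh medium restores arginine), and matching amounts of cell-free medium incubated for three days, each with and without an extra 1 mM arginine. The aged medium controls for deterioration in the incubator. Read proliferation on day three or four, and interpret suppression only if the stimulated controls divide.

Most neutrophils will have died by three days, so any real suppression could reflect arginase released from dead cells. Include supernatant made with the inhibitor nor-NOHA present from the start, since adding it later cannot restore lost arginine, and consider an earlier supernatant for comparison. Rescued wells and supernatants collected within a day may exceed the control, because neutrophils can also release a stimulatory activity that arginine depletion takes two to three days to mask.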